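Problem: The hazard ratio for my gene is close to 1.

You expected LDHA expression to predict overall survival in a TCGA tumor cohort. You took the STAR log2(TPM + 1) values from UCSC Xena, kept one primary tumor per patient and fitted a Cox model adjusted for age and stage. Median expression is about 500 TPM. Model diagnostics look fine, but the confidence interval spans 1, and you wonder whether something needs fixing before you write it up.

Check the gene's abundance first. Around 1 TPM or below, a few differently assigned reads can reshuffle patients, and you would need two separate quantifications, their agreement, and matching per-SD Cox models on the same people. At 500 TPM, your gene has plenty of reads, so that cause is absent and your ordinary analysis is appropriate. Write up the hazard ratio and interval, naming the pipeline and release. State that you found no clear association, and note which effect sizes the interval still allows. Do not search other releases for a smaller p-value.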